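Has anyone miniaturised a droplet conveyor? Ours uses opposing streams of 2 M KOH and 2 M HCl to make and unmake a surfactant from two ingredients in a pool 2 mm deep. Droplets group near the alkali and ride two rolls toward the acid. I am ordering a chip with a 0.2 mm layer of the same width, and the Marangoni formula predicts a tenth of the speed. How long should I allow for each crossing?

You cannot predict that yet, because those feeds may drive the rolls without surfactant. Marangoni speed scales with depth, but buoyant speed scales with depth cubed, so that contribution would fall about a thousandfold. In your present pool, leave out each ingredient in turn with both streams unchanged. Measure roll speed and grouping separately. If only grouping disappears, the surfactant gathers droplets while the feeds transport them. Then match the densities of streams and pool using an additive with little surface activity. If the rolls weaken, your tenfold estimate is unsafe, so try a thin layer before ordering.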